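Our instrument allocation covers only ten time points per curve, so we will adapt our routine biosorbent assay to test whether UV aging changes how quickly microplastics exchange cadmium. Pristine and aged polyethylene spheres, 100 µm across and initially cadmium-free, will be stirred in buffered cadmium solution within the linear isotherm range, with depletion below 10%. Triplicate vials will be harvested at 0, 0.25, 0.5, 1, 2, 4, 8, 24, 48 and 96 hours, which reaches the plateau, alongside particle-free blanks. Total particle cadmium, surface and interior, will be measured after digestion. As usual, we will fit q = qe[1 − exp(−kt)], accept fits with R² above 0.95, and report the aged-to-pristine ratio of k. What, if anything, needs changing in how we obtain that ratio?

Let's see what has to hold for that ratio to mean a change in exchange rate. The bath needs to stay roughly constant, and depletion below 10% covers that. The linear isotherm keeps site saturation out of it, the blanks cover vial losses, and reaching the plateau constrains qe. Greater capacity alone needn't change k, since qe is fitted separately.

Then there's the equation, which comes from your biosorbent routine. A single exponential describes one well-mixed compartment filling through one resistance. Could that be the water film? With a 50 µm radius and aqueous diffusion near 7 × 10⁻¹⁰ m²/s, its time constant is about a second times the dimensionless partition coefficient, and less with stirring. Even a coefficient of a hundred gives only minutes. Uptake lasting many hours would point toward something slower in the particle.

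And these are solid spheres whose surface and interior you're measuring together. Surface binding can be quick, while anything entering must diffuse through polymer or cracks. That gives an early jump, a rise with the square root of time, and then a tail. A single k averages over those stages in a way that depends on where your time points fall.

Might the error cancel in the ratio? It would largely cancel if both curves had the same shape and were sampled at equivalent stages. But UV aging oxidizes the surface preferentially, so I'd expect it to change the fast share. A larger fast share raises the fitted k even if interior transport is unchanged. And R² above 0.95 won't protect you, because an exponential can pass that test on a diffusion curve while missing systematically at both ends.

Do you need more measurements, then? Probably not, as ten roughly logarithmic times in triplicate can reasonably support three parameters.

So keep the experiment and change the fit. Use diffusion into a sphere plus a rapid surface term, and report the aged-to-pristine ratio of apparent D/r² with its confidence interval, giving the surface fractions separately. Judge the fit by its residuals over time. If either material is nearly at its plateau by 15 minutes, report a bound on the ratio, because that rate will be unresolved.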